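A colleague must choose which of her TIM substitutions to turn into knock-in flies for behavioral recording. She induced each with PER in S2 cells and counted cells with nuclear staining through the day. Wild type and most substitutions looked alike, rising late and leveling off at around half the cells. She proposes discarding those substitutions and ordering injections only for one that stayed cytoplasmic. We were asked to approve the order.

The order should wait, because the discarded substitutions may not have had a fair test. Entry depends on importin α1 binding TIM. If her subline has too little, as some appear to, variants with different behavior can all be held to the same slow, partial rise.

She should first blot for importin α1 and run wild-type PER and TIM with either empty vector or constitutively expressed, full-length importin α1. About two days after transfection, she should heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. At least 100 cells per condition should be scored blind, counting uniform and nuclear cells separately. Subline shortages are largely inferred, so this pilot is what tells her whether she has one.

If entry improves, she should rerun the panel with a fixed importin dose and choose alleles by onset and plateau. Parallel unsupplemented wells will guard against excess importin hiding a mild defect. Even that ranking only nominates candidates. Importin supply does not appear to limit fly period, so clock effects must be established in the animals and their pacemaker neurons.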